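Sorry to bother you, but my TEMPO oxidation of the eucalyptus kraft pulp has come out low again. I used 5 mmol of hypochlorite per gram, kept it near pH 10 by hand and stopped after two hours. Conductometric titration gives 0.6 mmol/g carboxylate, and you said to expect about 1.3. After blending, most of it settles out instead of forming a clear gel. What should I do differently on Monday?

The likeliest cause is weak hypochlorite, since it loses strength in storage and dosing from the label can leave you well short. On Monday, titrate it iodometrically first and dose a true 5 mmol/g. The settling fits 0.6 mmol/g, so your carboxylate measurement is probably right.

Next, the reaction may not have finished. Per gram of dry pulp, use 16 mg TEMPO and 100 mg sodium bromide in 100 mL water at room temperature, dissolving both fully first. Add the hypochlorite gradually and hold pH 10–10.5 with 0.5 M sodium hydroxide, using a freshly calibrated meter and watching closely for the first half hour. Stop when alkali uptake ceases, however long that takes.

Log that uptake, because it separates the two causes. Expect very roughly 3 mL per gram. An early plateau well below that means the oxidant ran out, while continued uptake at two hours means it needs longer. Lumps also slow things down, so use never-dried pulp, or soak sheets overnight and disintegrate them thoroughly.

Measure the carboxylate before blending. If it is still below about 1 mmol/g, reoxidize the washed pulp with fresh catalysts and another 3 mmol/g of hypochlorite, which should also rescue your current batch. Then wash well and blend the sodium form at about 0.5% solids, since leftover salt or acid hinders dispersion.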